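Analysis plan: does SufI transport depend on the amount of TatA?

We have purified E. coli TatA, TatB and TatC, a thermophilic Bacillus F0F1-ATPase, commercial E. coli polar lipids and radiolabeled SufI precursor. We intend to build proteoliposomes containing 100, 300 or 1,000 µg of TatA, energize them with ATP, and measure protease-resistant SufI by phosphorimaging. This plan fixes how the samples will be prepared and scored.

Every test preparation will be supplemented with MPIase, an inner-membrane glycolipid that appears to recruit precursors to the translocase. The listed components alone give essentially no transport, so the TatA series would merely compare backgrounds. Commercial lipids cannot be trusted to supply it, and we will obtain MPIase purified from E. coli first.

1. Sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol. Solubilize in 5% octyl glucoside on ice for 15 minutes.
2. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
3. Add 1 µM F0F1, 100 µg each of TatB and TatC, and the assigned TatA. Mix for at least three hours at 4°C, remove the beads, and pellet for one hour at 170,000 × g.
4. Prepare donor liposomes containing MPIase and dioleoylglycerol, each at 25% of phospholipid. The diacylglycerol stabilizes the proton motive force and blocks spontaneous insertion.
5. Combine proteoliposomes and donors 4:1 by phospholipid, giving about 5% of each additive. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores.
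6. Incubate with SufI, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C.
7. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, precipitate with trichloroacetic acid, and run the gel.

The endpoint is protected SufI divided by input, corrected for loading. Precursor-sized protein counts, because transported molecules may keep their signal peptide.

Protection must collapse with diacylglycerol-only donors, without TatABC, without F0F1, with a protonophore, with detergent during digestion, and with twin-lysine SufI. Cosedimentation will not count, since that mutant still binds.

We expect low activity and only a slight benefit from extra TatA. The method rests on one laboratory's work with two substrates, so we will also vary the MPIase dose, which is not an established optimum.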